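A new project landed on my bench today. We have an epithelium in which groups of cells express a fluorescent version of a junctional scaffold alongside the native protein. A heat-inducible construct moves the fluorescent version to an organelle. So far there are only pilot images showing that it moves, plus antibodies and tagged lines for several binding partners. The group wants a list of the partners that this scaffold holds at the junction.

My instinct is that native protein will cover the loss, and that nothing could be worse than the null. Both guesses are unsafe. Abrupt extraction can break up assemblies containing native molecules, releasing partners that stay put in a mutant. One late sample compared with adjacent cells could give me an empty list.

Timing therefore comes first. I will collect tissue as induction ends and at hourly intervals, because a released partner may return within the first hour. Being on the membrane and being correctly polarized get separate scores.

Position comes next, since cells without the tagged scaffold can be disturbed too, sometimes on only one side. I will read cytoplasmic intensity in equal circles that exclude membranes, in successive cells leading away from each side of a clone. Each specimen gives one averaged profile, and reference cells come from wherever it settles to baseline.

The remaining work follows from those choices.

1. I need the tagged scaffold in both null and native backgrounds, at several ratios to untagged protein. I will stain for the native pool, as a steady blot band cannot show that it is in place.

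2. Removal must be quick, so I will drive the effector directly by heat shock. For fly pupae that means 90 to 120 minutes at 38°C, with longer shocks being lethal and leaky lines reared at 18°C. Uninduced, heat-only and target-free effector samples go alongside.

3. Partners may loosen without leaving. I will photobleach several and multiply each prebleach intensity by (1 − normalized recovery plateau) to get its stable amount.

4. An inducible protease will provide independent confirmation, with its own time course. Partner totals, E-cadherin and the cytoskeleton must hold steady to exclude degradation or general damage.

This dominant behavior is established only for Dishevelled in the fly wing with one endogenous copy. My dosage series will tell me whether it applies here.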